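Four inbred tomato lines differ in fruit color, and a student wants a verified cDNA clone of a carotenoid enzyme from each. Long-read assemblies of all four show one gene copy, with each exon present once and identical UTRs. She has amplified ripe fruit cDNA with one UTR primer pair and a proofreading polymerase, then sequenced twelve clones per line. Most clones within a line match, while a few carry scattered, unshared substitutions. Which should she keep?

The answer follows from how transcripts become colonies.

Suppose a transcript contributes N cDNA molecules and is copied with efficiency E. After n cycles, it yields about N(1 + E)^n molecules. For two transcripts, the product ratio is therefore (N₁/N₂) × [(1 + E₁)/(1 + E₂)]^n. Colonies sample this product, so their counts reflect both starting abundance and ease of amplification.

The majority can mislead when two real templates have different efficiencies. An inbred plant can supply such templates if duplicated first exons with different 5′ UTRs splice onto common downstream exons. Where that possibility is open, one amplifies with two separate forward primers from the start and traces disagreements to the genome.

Here, each line's own assembly shows one gene with one first exon, and inbreeding leaves one allele. There is no second copy to compete, so N₂ is zero. The identical UTRs also mean that the primers fit all four lines equally. One primer pair is sufficient.

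What remains is error from reverse transcription, PCR and sequencing. Such errors usually fall at different positions in different clones, which is the pattern she sees. At any given position, most clones will carry the true base, so the consensus recovers the coding sequence.

She should proceed in the usual way.

1. Trim vector and primer sequence, and check that good reads cover the whole coding region.
2. Align the twelve clones from each line separately.
3. Take the majority base at every position, inspecting the traces wherever a call is doubtful.
4. Translate the consensus and compare it with the exons in that line's assembly.
5. Keep one clone per line that matches the consensus throughout.

The matching majority clones are the ones she wants.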